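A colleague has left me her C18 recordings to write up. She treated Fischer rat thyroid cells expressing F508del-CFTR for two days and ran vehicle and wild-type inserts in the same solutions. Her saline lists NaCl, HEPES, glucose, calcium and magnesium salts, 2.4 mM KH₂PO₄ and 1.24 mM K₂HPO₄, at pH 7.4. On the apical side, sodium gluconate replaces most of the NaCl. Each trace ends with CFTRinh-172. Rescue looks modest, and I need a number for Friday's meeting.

The two potassium phosphate salts are what catch my eye, since many HEPES salines leave them out. When they are missing, corrector-rescued F508del channels pass less current while wild-type channels carry on normally, and a compound looks weaker even after normalization. Her recipe provides about 3.6 mM phosphate on each side. She also built the gradient with sodium gluconate, so the apical sodium needed for phosphate to act was there. That source of underestimation does not apply, and I can read these traces at face value.

For every insert I will measure how far the current falls from its stimulated plateau once CFTRinh-172 goes in. The mean for C18 divided by the mean for wild-type, times 100, is the number for the meeting. I will work out the same percentage for vehicle and plot both with the individual inserts visible, so everyone can judge the gain against the scatter.

Nothing about the buffer calls for new recordings. If the rescue comes out modest, I will present it as modest rescue under her conditions.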